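It seems safe to a kinase researcher to assume that mutations which cripple docking in vitro will prevent it in cells. Yeast Cdc5, however, still gathers at chromosome sites after losing its two phosphate-gripping residues. Its intact binding cleft and the partner's multiple sites possibly sustain the attachment.

Catalysis can be equally stubborn. A phosphatase missing a metal-binding residue may do nothing to several artificial substrates and still dephosphorylate its natural partner, perhaps through compensating contacts or ample time. Each protein has been impaired, and one assay has made the impairment look total.

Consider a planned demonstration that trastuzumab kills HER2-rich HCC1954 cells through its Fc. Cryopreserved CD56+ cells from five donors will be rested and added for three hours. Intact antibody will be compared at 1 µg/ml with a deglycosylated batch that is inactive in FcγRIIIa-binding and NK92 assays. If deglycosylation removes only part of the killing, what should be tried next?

The deglycosylated Fc corresponds to the mutant proteins, and the binding and NK92 assays to the tests that overstated their defects. Primary cells supply the more sensitive setting, possibly by responding to many weak contacts at once. A search for a second killing pathway could therefore be a search for nothing. Unlike a mutation, though, glycan removal can be incomplete, which makes purity a further concern.

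The next experiment should treat the batch as a weakened antibody. With primary effectors its curve lies about 200-fold to the right, rising from around 10 ng/ml to some 40% of parental lysis at 1 µg/ml. Titrate both forms in tenfold steps from 0.0001 to 1,000 ng/ml within each donor, and subtract antibody-free lysis from each. Check for glycosylated material, of which 0.5% could produce a similar shift. Then test Fc dependence with F(ab')2 fragments or CD16 blockade, either of which should leave only natural killing if the Fc accounts for the rest.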